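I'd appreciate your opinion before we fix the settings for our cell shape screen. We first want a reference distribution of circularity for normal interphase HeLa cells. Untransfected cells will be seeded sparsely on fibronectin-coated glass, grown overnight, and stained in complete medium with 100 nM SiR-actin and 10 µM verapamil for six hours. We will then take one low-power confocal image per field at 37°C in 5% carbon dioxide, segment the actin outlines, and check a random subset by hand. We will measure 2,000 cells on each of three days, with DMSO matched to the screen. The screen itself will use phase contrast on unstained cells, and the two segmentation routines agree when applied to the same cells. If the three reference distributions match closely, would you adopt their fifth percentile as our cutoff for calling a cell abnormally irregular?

Six thousand cells put about 300 below the fifth percentile, so sampling noise should be small. One low-power exposure leaves little opportunity for light to alter shape, and your DMSO is matched. Different imaging methods can give different perimeters, but the agreement between your routines on the same cells largely settles that. It does not tell us whether stained cells have the same shapes as unstained ones.

SiR-actin is derived from jasplakinolide, which stabilizes actin filaments. A concentration of 100 nM sounds slight beside roughly 100 µM actin inside a cell, but consider the volumes. Two milliliters of medium contain 200 picomoles of probe, while 20,000 cells of about two picoliters each contain only around four picomoles of actin. The cells can therefore keep accumulating probe without depleting the medium. They have six hours to do so, with verapamil inhibiting the pumps that would remove it. This dose is often tolerated, but we cannot assume that only a trivial fraction of the filaments is affected. Verapamil also blocks calcium channels and could influence spreading itself.

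Protrusion and retraction depend on filament turnover, and the most irregular cells, which set your cutoff, may be especially sensitive to it. If staining smooths their outlines, the fifth percentile will be too high, and your screen will call too many normal cells abnormal. If it produces ragged retraction, the cutoff will be too low and you will miss real hits. Three closely matching days would reveal neither problem, because each day repeats the same treatment. Hand checking would only confirm that the altered outlines were traced correctly.

I cannot predict the size or direction of the shift, and it might prove small. Still, I would not adopt this cutoff when the appropriate reference is easier to collect. Image unstained cells without verapamil by phase contrast on three days, using the screen's own plating conditions, DMSO and segmentation routine. If those distributions agree, take their fifth percentile, expecting about one normal cell in twenty to fall below it.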